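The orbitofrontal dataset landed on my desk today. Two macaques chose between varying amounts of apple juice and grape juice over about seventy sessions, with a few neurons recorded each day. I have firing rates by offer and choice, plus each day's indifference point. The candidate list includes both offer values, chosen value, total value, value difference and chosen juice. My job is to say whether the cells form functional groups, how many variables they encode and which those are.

These data accumulate over days with shifting preferences, so chosen-value cells will scatter towards their correlated neighbours. Real clusters may merge.

After checking against category-free simulations, I will compare spherical k-means clusters with nearest-variable assignments using adjusted mutual information. Its peak could show only half the variables, although that estimate is thinly supported and I should test it on simulated cells. I will take the count from regression, adding variables while each explains at least another 5% of responses, and then report the best-matching subset at that size alongside the others.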